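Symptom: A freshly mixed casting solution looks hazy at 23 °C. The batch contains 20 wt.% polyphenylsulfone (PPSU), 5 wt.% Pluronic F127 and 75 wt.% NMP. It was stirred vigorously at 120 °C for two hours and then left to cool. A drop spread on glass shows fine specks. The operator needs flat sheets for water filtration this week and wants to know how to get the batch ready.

Check the composition first. At 20 wt.% PPSU, solutions with 10–15 wt.% F127 are two-phase at room temperature and stay so on heating. They need chilling to about −16 °C and an unheated return to ambient. This batch contains only 5 wt.%, about half the miscibility limit at 25 °C, so that cause is absent. Chilling is unnecessary and would gel it near 5 °C. Look for undissolved polymer, bubbles or moisture in the usual way.

1. Confirm the amounts against the weighing record.
2. Examine a drop under magnification. Round voids indicate trapped air, while irregular or swollen grains suggest undissolved polymer. Either is plausible after only two hours of vigorous mixing.
3. Return the flask to 120 °C in a fume hood and stir until no grains remain. Complete dissolution normally takes about 5 hours. Wear gloves rated for NMP.
4. Degas the closed flask at 60 °C for about 12 hours.
5. Cool it to 20–25 °C with the stopper in place. Judge clarity only then, because these mixtures become less miscible when hot.
6. Check that the solution is transparent and flows evenly, with no bubbles, layers or lumps.
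7. If haze persists, check the solvent for water, for example by Karl Fischer titration, and inspect the materials for dust. Remake a contaminated batch with dried polymers, dry NMP and clean glassware.
8. Spread the clear solution on clean glass at room temperature and immerse it in water at about 25 °C. At this additive level, a warmer bath tends to lower the membrane's water flux.
9. Rinse the sheets thoroughly in fresh water to remove solvent, and keep them wet until testing.

The miscibility limit is approximate and may shift with polymer grade. When changing suppliers, make a small sealed sample first and confirm that it is clear at room temperature.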